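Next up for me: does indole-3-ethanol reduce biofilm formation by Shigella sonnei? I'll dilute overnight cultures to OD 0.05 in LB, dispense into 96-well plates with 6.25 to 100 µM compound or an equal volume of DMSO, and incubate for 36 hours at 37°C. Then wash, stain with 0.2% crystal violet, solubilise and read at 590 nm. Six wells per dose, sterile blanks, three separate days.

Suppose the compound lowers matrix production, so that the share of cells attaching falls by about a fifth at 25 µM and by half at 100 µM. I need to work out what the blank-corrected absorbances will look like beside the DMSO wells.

Let's imagine we get a tidy dose response, with clean blanks and consistent DMSO wells, and still draw the wrong conclusion. Working backwards, the thing we never measured is how many cells grew. Crystal violet reports retained material, so a smaller population could look like poorer attachment.

How large would that effect need to be? To rival the proposed change, growth would have to fall by tens of percent. Our top dose is only about 16 µg/mL, whereas simple aromatic alcohols generally inhibit enteric bacteria at millimolar concentrations. Starting at OD 0.05 in LB, we also reach stationary phase well before 36 hours, so a slight delay has time to disappear. Growth inhibition is unlikely to matter much, and reading OD600 before washing would check it.

We might also ask whether stain follows attachment proportionally. Crystal violet binds both cells and matrix, so less matrix per attached cell could lower the signal a little further. Cells carry much of the stain, however, and we would expect a modest departure, provided the readings sit clearly above the blanks and within the reader's linear range.

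So we should see blank-corrected absorbances near 80% of the DMSO value at 25 µM and near 50% at 100 µM. If DMSO reads 1.0, for illustration, that means roughly 0.8 and 0.5, with 50 µM between them and the two lowest doses close to control. That decline would fairly reflect reduced biofilm formation.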